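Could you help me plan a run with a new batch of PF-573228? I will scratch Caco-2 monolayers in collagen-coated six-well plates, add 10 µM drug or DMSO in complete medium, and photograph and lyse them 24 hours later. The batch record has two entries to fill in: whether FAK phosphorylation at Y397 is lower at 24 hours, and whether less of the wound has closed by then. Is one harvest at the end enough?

Harvest at 24 hours as planned, and compare pY397 relative to total FAK between drug and DMSO wells. That measurement and your photographs will answer both questions.

Extra sampling matters when a conclusion depends on ERK. This drug can push phospho-ERK above baseline, as it does in subconfluent Caco-2 cells in serum. Labs differ on the direction of that response, so anyone making a claim about ERK should check it early and late in their own cultures. Your record asks only about the drug's target and the wound at 24 hours, and neither entry depends on which way ERK moves.

1. Grow the monolayers to even confluence, with replicate wells for each treatment.
2. Scratch each well in the same way and rinse off the loose cells.
3. Add drug or vehicle, keeping the serum and final DMSO concentration identical.
4. Photograph marked positions immediately, and return to those positions at 24 hours.
5. Lyse the cells on ice with protease and phosphatase inhibitors straight after the final photographs.
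6. Load equal amounts of protein and blot for pY397 and total FAK, keeping the bands below saturation. Divide pY397 by total FAK, then express each treated value relative to the vehicle value.
7. Calculate percent closure as 100 × (starting wound area − final wound area) / starting wound area.
8. Repeat with independently prepared cultures, so that you can judge the differences against normal variation.

With an active batch, expect less pY397 and a wider remaining gap than in the DMSO wells. If pY397 has not dropped, check the stock and dilution before approving it. If both pY397 and closure are reduced, enter yes for both and put the batch into use.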